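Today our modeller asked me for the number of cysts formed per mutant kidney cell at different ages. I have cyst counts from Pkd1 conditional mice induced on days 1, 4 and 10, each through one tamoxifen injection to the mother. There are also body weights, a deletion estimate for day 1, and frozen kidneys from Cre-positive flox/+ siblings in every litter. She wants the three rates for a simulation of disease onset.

The standard shortcut would be to scale day 1 deletion by weight and milk intake. That could inflate my day 10 denominator tenfold or more, making older cells look falsely resistant. Measured deletion can sink to around 1% after the first week. Late values are uncertain, so I need our own for each day.

I'll run the siblings' DNA by droplet digital PCR, dividing copies inside the floxed region by copies outside to get R. Using the wild-type ratio R0, percent deletion is 200 × (1 − R/R0).

This could err the other way, since retained excision circles look undeleted and would exaggerate cysts per cell. So all three ages also need a recombined-junction assay, calibrated with known proportions of deleted DNA. I'll load enough wells for 100 positives even at 1% or below, and check background with uninduced kidney.

Only then will I estimate mutant cell numbers and calculate rates, litter by litter. Wherever deletion is indistinguishable from background, I'll tell her that the data cannot support a point estimate.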